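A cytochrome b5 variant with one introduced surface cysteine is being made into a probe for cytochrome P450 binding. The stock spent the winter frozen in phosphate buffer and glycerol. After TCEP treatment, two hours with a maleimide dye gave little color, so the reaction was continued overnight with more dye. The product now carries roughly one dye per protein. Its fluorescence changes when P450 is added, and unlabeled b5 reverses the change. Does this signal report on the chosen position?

The telling detail is that labeling needed a whole night, although an exposed thiol should react within two hours.

Let f be the fraction of protein with a free cysteine, D the dye concentration, t the time, n the number of accessible amines and k their small average rate constant. Once the thiols have reacted,

dyes per protein ≈ f + nkDt.

Storage without reductant can lower f through disulfide dimerization, and TCEP sometimes fails to reverse this. Increasing D or t then increases only the amine term. A total of one can therefore be mostly lysine label, and such protein can still bind and be competed away.

The remedy is to raise f while keeping Dt small. Treat unlabeled stock with 10 mM DTT for 30 minutes at room temperature, adjusting until nonreducing SDS-PAGE shows essentially all monomer. Desalt thoroughly, because DTT consumes maleimide. Immediately add fivefold dye for two hours at pH 7.4, then remove the excess. Finally, separate the two terms by tryptic digestion and tandem mass spectrometry, accepting dye only on cysteine.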